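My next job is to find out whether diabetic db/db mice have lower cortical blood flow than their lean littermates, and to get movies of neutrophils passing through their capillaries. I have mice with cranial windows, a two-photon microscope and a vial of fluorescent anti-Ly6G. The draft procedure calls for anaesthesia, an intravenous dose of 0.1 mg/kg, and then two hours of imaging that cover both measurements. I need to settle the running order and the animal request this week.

The draft treats the antibody as something that only makes cells visible, and I can't take that for granted. In anaesthetised APP^NL-G-F amyloid mice, this same dose raises cerebral blood flow within 1.5 hours, with no rise detected in wild-types. Since those mice start with lower flow, labelling narrows the very gap being measured.

That effect isn't established in diabetes, so I shouldn't assume my mice are either affected or safe. What does carry over is the arithmetic: giving everyone the same injection cancels only if both groups respond alike. Results also differ between labs, which is another reason to check here.

First, I'll record resting flow in every diabetic and lean mouse under our usual anaesthetic, before any antibody. Lean minus diabetic flow from those recordings will be my deficit.

Second, I'll give some diabetic mice the planned dose and others an equal volume of vehicle. The check has to include the diabetic animals, because steady flow in lean mice would say nothing about them.

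Third, I'll follow flow for the full two hours and subtract each mouse's own baseline. Then I'll compare those changes between antibody and vehicle. The vehicle mice will show me what injection and time under anaesthesia do by themselves. If flow rises more with antibody, the label is altering my measurement.

Fourth, I'll take the neutrophil movies once the baselines are saved. If I see cells stuck in capillaries, I won't take that as proof that nothing changed, since I won't know how many were stuck earlier.

If the baseline won't fit into the session, I can try a separate antibody-free cohort for flow. Any animal with only later recordings will be reported separately, as measured after anti-Ly6G.

I'll add the vehicle animals to the request and rewrite the procedure with flow at the top.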